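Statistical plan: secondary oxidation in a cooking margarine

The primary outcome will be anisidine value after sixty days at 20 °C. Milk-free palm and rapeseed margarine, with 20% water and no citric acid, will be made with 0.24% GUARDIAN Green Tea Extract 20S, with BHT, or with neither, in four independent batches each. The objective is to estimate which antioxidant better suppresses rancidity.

Anisidine values from the tea batches will arise under two changes, because this extract also lowers the water phase from nearly pH 8 to a little above 4, despite the weak acidity of catechins. Unadjusted contrasts would confound antioxidant with pH.

Before production, we will measure process water with and without our lot at its working concentration of 12 g/L. Water for the BHT batches and four additional blanks will be acidified to the extract's reading. The primary contrast will be tea versus BHT at that pH, with the acidified blanks as the baseline.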